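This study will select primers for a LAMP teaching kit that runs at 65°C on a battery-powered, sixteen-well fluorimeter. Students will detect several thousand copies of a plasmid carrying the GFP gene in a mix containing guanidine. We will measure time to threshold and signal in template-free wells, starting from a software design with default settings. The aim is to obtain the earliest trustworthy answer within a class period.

**Candidates.** Default designs hold F1c and B1c near 20-22 nt, yet shorter stems often amplify sooner or with less background. We will therefore compare the original FIP/BIP with pairs in which both stems are cut from the 5′ end to 18, 16, 14 and 12 nt. Priority goes to stems of 12-17 nt with individual nearest-neighbor Tm values above 45°C. Everything else stays fixed.

**Measurements.** Each 90-minute run will hold the original and one shortened pair, each with four positives and four blanks. This direct comparison is needed because the benefit is established for just one gene, at thousands of plasmid copies with guanidine, and the best length depends on the set.

**Analysis.** A pair qualifies only if its worst blank shows minimal signal. Qualifying pairs will be ranked by mean time to threshold. We will draw no conclusion about detection limit from this input.

**Decision.** The fastest qualifying pair goes into the kit, even if it is the original. If none qualifies, we will extend the series to Tm 35-40°C, accepting a possible loss of speed. If that fails too, we will choose another site.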